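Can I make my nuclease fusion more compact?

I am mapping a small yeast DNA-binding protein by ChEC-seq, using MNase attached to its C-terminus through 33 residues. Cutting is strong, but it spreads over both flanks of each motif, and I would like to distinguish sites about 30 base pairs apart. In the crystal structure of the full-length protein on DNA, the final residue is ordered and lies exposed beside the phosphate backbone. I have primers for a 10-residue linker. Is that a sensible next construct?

Yes, build the 10-residue version and run it next to your current strain.

Shortening tends to disappoint in two circumstances. If another domain holds the tagged end away from DNA, the nuclease may no longer reach. If the protein ends in a long floppy tail, that tail supplies so much slack that trimming the linker hardly registers. Your structure shows an ordered final residue right beside the backbone, so neither applies. The linker accounts for most of your nuclease's freedom to wander, which makes it the sensible thing to change.

Proceed as you would with any new fusion. Check on a gel that adding calcium produces cutting, then sample between 10 and 60 seconds and pick the time with the best signal over background at known sites. Scale fragment-end counts by genome size divided by mapped fragments, and subtract free MNase counts scaled the same way. Finally, average around strong, isolated motifs in a common orientation and compare the widths for the two constructs. That will show how much resolution you have actually gained.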